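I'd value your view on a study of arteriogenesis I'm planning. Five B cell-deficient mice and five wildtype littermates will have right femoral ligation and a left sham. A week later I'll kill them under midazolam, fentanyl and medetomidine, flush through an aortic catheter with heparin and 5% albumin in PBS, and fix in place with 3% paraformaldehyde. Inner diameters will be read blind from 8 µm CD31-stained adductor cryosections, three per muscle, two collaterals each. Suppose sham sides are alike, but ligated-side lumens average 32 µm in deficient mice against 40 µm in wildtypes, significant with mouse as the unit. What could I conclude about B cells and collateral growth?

Your final number starts as the lumen of a living artery, whose width depends on both how much wall it has built and how contracted that wall is. Medetomidine is an α2 agonist that constricts peripheral vessels, so the collaterals may already be narrowed at death. The flush removes blood and some drug, but heparin, albumin and PBS include no vasodilator to ensure relaxation. Paraformaldehyde acts slowly enough for smooth muscle to contract as it arrives, and without a set pressure the vessels may also recoil. That state is then preserved. Circumference lost to contraction goes into folds of the intima and a thicker media, both of which an inner diameter leaves out.

Could this account for 32 against 40 µm? It would take 20% more narrowing in one group, well within the range of small muscular arteries. Uniform constriction would preserve the ratio, and the matching shams argue against a general difference in tone. But shams are resting vessels. Growing collaterals have altered smooth muscle, nitric oxide signalling and surrounding inflammation, which B cell deficiency could affect on the ligated side alone. Tone might therefore create, exaggerate or partly hide a growth difference.

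Freezing and cutting then add shrinkage and oblique profiles. These should affect both genotypes similarly, and measuring the minor axis handles most of the obliquity, so they are unlikely to produce an 8 µm gap.

You could conclude that deficient mice have narrower collateral lumens after ligation under these fixation conditions. Impaired growth is plausible, but this measurement cannot separate it from greater constriction. Add adenosine and sodium nitroprusside to the flush, then fix at a controlled pressure. Also measure the traced length of the internal elastic lamina and the medial area, which depend much less on tone. If the gap persists in dilated vessels with less wall, you can say that B cell deficiency impairs collateral growth.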